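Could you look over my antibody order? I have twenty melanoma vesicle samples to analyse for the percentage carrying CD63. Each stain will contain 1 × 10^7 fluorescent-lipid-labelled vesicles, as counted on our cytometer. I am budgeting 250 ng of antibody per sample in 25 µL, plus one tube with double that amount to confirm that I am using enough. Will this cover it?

Budget 1,000 ng per sample and stain in 100 µL, keeping 10 µg/mL. In some melanoma vesicle assays, your smaller volume misses about three quarters of the detectable CD63-positive vesicles. Doubling the antibody there produces no significant rise, so your extra tube could falsely reassure you.

Replace it with a split sample stained in 25 and 100 µL at equal vesicle number and antibody concentration, with matched isotypes and identical washing and acquisition dilution. Scale down only if your clone gives matching percentages. For now, order 20 µg plus enough for that comparison.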